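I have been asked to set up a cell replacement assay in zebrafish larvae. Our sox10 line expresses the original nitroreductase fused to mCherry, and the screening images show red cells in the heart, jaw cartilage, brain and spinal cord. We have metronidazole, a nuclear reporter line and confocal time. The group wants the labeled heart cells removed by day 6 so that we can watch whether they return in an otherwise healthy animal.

A bath would expose every red cell, so my larvae would hardly be otherwise healthy. The selectivity has to come from delivery. I will try injecting metronidazole into the caudal vein, which drains to the heart.

Dividing the injected amount by body volume suggests a uselessly low concentration, but the heart meets the bolus before it spreads. The drug can also enter the brain, yet too little may arrive to kill anything. Neither objection justifies skipping a pilot.

I will cross in the nuclear reporter and compare several doses, given once or daily during days 3 to 5, with matched vehicle. Starting with eight larvae per group, I will count cells on day 6 and calculate each organ's loss as 1 − treated mean / vehicle mean, using background-subtracted mCherry. I want the lowest exposure that depletes the heart.

Support for this route comes from one driver, gfap, and first-pass exposure has not been measured. I must therefore inspect brain, cord, gut and jaw directly in our line, lowering the dose if they fade too.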